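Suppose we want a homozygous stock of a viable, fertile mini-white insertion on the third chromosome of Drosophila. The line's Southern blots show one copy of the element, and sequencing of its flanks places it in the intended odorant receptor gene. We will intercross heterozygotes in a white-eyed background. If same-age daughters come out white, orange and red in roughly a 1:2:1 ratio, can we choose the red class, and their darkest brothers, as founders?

A hasty reading would take two pigmented classes for two different insertions and split the stock needlessly. Working out where the shades come from shows when that worry applies.

At fixed age and sex, mini-white pigment depends on insertion site and dose. Suppose a female has insertions A and B on one chromosome, with recombination fraction r. A fraction r/2 of her eggs carries A alone, and another r/2 carries B alone. If B gives darker eyes, selecting red can lose A. An unverified stock therefore calls for separate lines for each shade and a transposon–gene junction PCR.

Here the blots show one copy and the flanks establish its position, so there is no B to separate. Each parent transmits A with probability 1/2. The offspring then carry zero copies with probability 1/4, one with probability 2 × 1/2 × 1/2 = 1/2, and two with probability 1/4.

Those are the white, orange and red classes, and the shade simply tracks homozygosity. Found the stock from the red females and their darkest brothers as planned.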